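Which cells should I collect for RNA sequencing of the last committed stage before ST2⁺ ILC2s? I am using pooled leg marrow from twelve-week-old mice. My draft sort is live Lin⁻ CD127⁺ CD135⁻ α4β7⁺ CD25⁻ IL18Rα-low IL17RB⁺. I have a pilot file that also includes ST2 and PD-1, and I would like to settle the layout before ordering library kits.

Remove the α4β7 gate and switch to IL18Rα⁺, because both of your current choices discard the cells you want. By the time an IL17RB⁺ precursor has lost PD-1, its α4β7 is already low. IL18Rα follows a later schedule, remaining through commitment and fading only once cells have ST2.

Also replace CD25 with ST2. Around 5% of ST2⁺ ILC2s are CD25⁻, so your draft could fill the library with RNA from established ILC2s.

Your new layout starts with live Lin⁻ CD127⁺ CD135⁻ singlets. Draw an ST2⁻ IL18Rα⁺ gate, display PD-1 versus IL17RB, and sort the PD-1⁻ IL17RB⁺ corner using fluorescence-minus-one boundaries. Leave out the double positives, which are an earlier committed stage. Try this on your pilot file, then backgate to see what the draft would have cost you.

This ordering has not been widely confirmed, so validate a spare sample before sequencing. It should lack T-bet and RORγt, and live cells grown for five days on OP9-DL1 with IL-7 (20 ng/ml) and SCF (50 ng/ml) should give mainly CD25⁺ ICOS-high ILC2s.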